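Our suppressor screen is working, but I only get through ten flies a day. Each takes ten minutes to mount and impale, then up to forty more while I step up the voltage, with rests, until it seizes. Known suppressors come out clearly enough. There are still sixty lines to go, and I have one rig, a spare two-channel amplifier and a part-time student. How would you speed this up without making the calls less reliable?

Stop measuring a threshold in every fly and give each one train at a fixed voltage. Use your existing data to pick a setting that seizes about 95% of unsuppressed flies but few known suppressors. Check it on fresh flies first, including your weakest suppressor. Weak trains may protect some genotypes against later ones despite rests, so a line that resists stepping could still seize on a single shock. At about twelve minutes each, you could manage 25 to 30 flies a day.

Test five flies per line, drop lines where all five seize, and give the rest five more. Take those with at least three resistant flies out of ten on to full thresholds, blind and from a fresh cross, and retest those with two. Report flies that never seize as a fraction, without assigning them a high threshold. The first pass should take about four weeks, including daily unsuppressed and known suppressor controls. Confirm giant fiber responses before and after every negative trial, because a bad preparation looks like suppression.

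Have the student mount the next flies while you record, as mounting will now be the bottleneck. I'd leave the spare amplifier aside unless a single voltage separates your controls poorly. In that case, use three coarse steps, starting above the typical unsuppressed threshold, and record two flies side by side, stimulating one while the other rests, provided you have enough manipulators.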